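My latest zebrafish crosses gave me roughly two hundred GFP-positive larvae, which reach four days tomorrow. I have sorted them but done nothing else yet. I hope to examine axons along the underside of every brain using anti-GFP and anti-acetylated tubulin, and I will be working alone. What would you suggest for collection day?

Your larvae are still unfixed, so you can avoid the two working days of dissection that paraformaldehyde would entail. Anesthetize them and fix for several hours at room temperature in 2% trichloroacetic acid in PBST (PBS, 1% Triton X-100). Rinse, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes, washing with PBST as soon as the bodies loosen. A gentle swirl releases intact brains. Your two stains work well afterward, though certain antigens and bright-field anatomy do not survive well. Recovery is unmeasured, so count what a small batch yields first.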